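RNA pulled down from infected cells with a hydrolysis-deficient RNA sensor can be plentiful yet fail to stimulate a reporter. The known case is RIG-I E373Q, overexpressed in RIG-I knockout HEK 293T cells infected with Sendai or measles virus. It recovers about three times as much RNA as wild type, so you might expect a third of the activity per nanogram. Yet at 250 ng per well, its RNA fails to induce an interferon-stimulated response element (ISRE) reporter in cells with endogenous wild-type RIG-I, while RNA from the wild-type pulldown is clearly stimulatory.

In uninfected cells, the mutant accumulates on ribosomal RNA because it binds ATP but lacks the hydrolysis that displaces wild type. The infected-cell pulldown is inactive, probably because abundant host RNA occupies the protein in place of viral RNA. However, E373Q also signals constitutively, which could suppress infection and leave less viral RNA to capture. Dilution may contribute too, and a single dose cannot show how much.

Measure the activity, then separate these explanations:

1. Transfect 250 ng of each pulldown's RNA into 2.5×10^5 ISRE reporter cells per well of a 24-well plate, and read at 24 hours. Use a GFP pulldown to define background.
2. Run a dilution series of the wild-type RNA, keeping the total at 250 ng with uninfected-cell RNA. If it still stimulates when diluted by the difference in yield while the mutant RNA does not, dilution alone is insufficient. Mix the two pulldowns to check whether the mutant RNA inhibits the reporter.
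3. Quantify viral RNA by RT-qPCR in inputs and pulldowns, normalizing pulldowns to recovered protein. Less in the mutant input points to suppressed infection. Equal inputs with less in the mutant pulldown show reduced capture, as competition predicts. Equal capture leaves dilution, reporter inhibition or binding to non-stimulatory viral RNA as possibilities.

Don't assume that the loss carries over to endogenous expression, other hydrolysis mutants or other sensors such as MDA5. Check first with other cells, viruses, RNA doses or an interferon-beta reporter.

Expecting a stimulatory pulldown is still right for overexpressed wild-type RIG-I. It also holds for the ATP-binding mutant K270I, whose RNA from Sendai-infected cells is about as stimulatory as wild type's, so an ATPase defect alone does not predict an inactive pulldown.

With overexpressed E373Q under the conditions above, plan for a signal near background rather than a simple threefold drop. If you need stimulatory RNA, pull down wild type. If you need to know what the mutant captures, measure its viral RNA directly.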